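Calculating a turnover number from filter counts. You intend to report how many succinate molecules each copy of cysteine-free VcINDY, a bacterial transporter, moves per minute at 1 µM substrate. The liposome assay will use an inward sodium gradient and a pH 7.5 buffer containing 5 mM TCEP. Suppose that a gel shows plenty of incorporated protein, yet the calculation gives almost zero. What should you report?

Do not report that value. TCEP at 5 mM shuts down succinate uptake by cysteine-free VcINDY in liposomes, so even healthy protein gives zero. Remake the vesicles and assay solutions with no reductant, with 0.5 mM TCEP, or with 0.5 to 5 mM β-mercaptoethanol. Each option retains full transport. Confirm the final pH, and use one condition for all replicates, since either reductant can increase uptake at these levels. Divide the new background-corrected initial rate by the moles of transporter, and report that figure together with the buffer composition.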